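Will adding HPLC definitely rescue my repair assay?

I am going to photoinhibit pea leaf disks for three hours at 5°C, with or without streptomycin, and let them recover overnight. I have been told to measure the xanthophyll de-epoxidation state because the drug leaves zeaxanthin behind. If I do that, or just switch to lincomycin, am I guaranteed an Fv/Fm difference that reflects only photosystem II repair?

No. HPLC detects the retention whatever its cause, but does not remove it. In detached pea leaves, streptomycin largely stops zeaxanthin epoxidation after severe light stress in the cold. Whether lincomycin shares that effect is unsettled.

Measure Fv/Fm, zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) in both treatments before exposure, at its end and through 16 hours of recovery. Calculate 100 × (Z + 0.5A)/(V + A + Z), and expect it to stay high with streptomycin while falling in water. Then report your recovery gap as confounded by retention, and try lincomycin with the same measurements to test drug specificity.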